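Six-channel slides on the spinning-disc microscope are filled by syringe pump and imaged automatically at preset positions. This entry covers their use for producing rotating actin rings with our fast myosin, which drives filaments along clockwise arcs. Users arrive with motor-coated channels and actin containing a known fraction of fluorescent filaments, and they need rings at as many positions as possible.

1. Bind about 2.4 µM filamentous actin without ATP, then flush, because leftover actin favours streaming.
2. Divide the fluorescent count by area and fluorescent fraction, aiming for 15 filaments/µm². Resist loading extra: crowding delays and suppresses rings, apparently by stabilising streams aligned by pumping.
3. Add ATP and score after ten minutes, since early rings can vanish.
4. If streams remain, reload with less actin, because waiting only partly helps.
5. Try neighbouring densities in spare channels, as the target is only roughly established.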